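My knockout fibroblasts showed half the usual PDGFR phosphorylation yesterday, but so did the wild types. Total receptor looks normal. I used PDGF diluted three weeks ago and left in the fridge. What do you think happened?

My best bet is that the diluted PDGF has lost activity. Dilute growth factor sticks to plastic and deteriorates over weeks in the fridge, especially without carrier protein. An equal drop in both genotypes with normal total receptor points to something shared, and I'd consider the causes in this order.

1. The PDGF was weak. Make a fresh dilution from a frozen stock on the day. If you need a new vial, follow the supplier's instructions, commonly 100 µg/mL in 4 mM HCl with 0.1% BSA, and freeze single-use aliquots in low-binding tubes at -80°C.

2. Phosphate was lost during harvest. Add fresh phosphatase inhibitors, including 1 mM activated sodium orthovanadate, then rinse with ice-cold PBS and lyse immediately on ice.

3. The stimulation conditions drifted. Match your usual confluence and starvation time, use warm medium, and stagger the dishes so that each gets the same exposure.

4. The phospho blot was weak. Make fresh primary antibody in 5% BSA in TBST, particularly if you have been reusing it.

The quickest test is to give starved wild types no ligand, the old dilution or a fresh one. Use your usual dose and time, typically 20 to 50 ng/mL PDGF-BB for five to ten minutes, and run an earlier good lysate on the same gel if you have one.

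If only the fresh dilution restores the signal, discard the fridge tube. If both are weak but the earlier lysate is strong, check the lysis buffer and stimulation conditions, then try a new PDGF vial and an earlier passage of cells. If the earlier lysate is weak too, suspect detection.

Include knockouts with and without fresh PDGF, and a successful test doubles as your repeat experiment. I'd keep yesterday's numbers out of the pooled data, since the effective dose is uncertain.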